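When does a negative result say more about the assay than the molecule? An antibody dose that fails to trigger engulfment of beads carrying malaria coat protein can succeed against living parasites. The crowded, repeating natural surface may explain this, although handling differs too.

Similarly, a small antibody fragment may ignore a receptor on cells until a drug is bound there, perhaps because the drug completes its binding site. Both targets are present in the failing test, but lack something that accompanies them in the successful one.

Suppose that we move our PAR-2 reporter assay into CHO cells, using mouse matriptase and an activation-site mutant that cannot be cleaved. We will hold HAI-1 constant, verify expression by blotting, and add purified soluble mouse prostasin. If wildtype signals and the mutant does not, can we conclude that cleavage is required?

Here too a molecule is offered without its normal accompaniment, which can push a real interaction below detection. The membrane may be to prostasin what the parasite surface or drug is to those targets, so a capable mutant could be scored as dead.

In HEK293 cells, zymogen-locked R614Q fails with soluble prostasin yet signals much like wildtype with coexpressed active, anchored prostasin, probably because both occupy one membrane. Suspect the same in CHO cells, and withhold the conclusion until you have checked.

1. Cotransfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 per well of a 24-well plate, plus reporters.
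2. Include inactive prostasin, catalytically dead matriptase and no-matriptase controls.
3. Run R614Q in HEK293 cells as a reference.
4. If the mouse mutant now signals above its controls, reject the soluble result as a false negative.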